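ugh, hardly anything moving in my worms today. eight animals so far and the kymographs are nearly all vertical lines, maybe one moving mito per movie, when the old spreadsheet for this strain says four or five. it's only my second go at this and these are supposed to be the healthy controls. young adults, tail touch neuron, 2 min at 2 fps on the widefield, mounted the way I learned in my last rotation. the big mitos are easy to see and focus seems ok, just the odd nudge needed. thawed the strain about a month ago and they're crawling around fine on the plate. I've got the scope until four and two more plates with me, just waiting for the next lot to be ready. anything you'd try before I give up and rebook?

Check whether your old rotation's recipe uses sodium azide, in the drop or the pad. That's my best bet, since it depletes ATP and stops transport. If so, abandon any worms already in it and mount fresh ones in 3 to 5 mM levamisole on new, azide-free agarose. Borrowed 0.1 µm polystyrene beads on 10% agarose also work.

If there's no azide, suspect too much anesthetic or too long waiting, then squashed or drying worms. Mount three well-fed animals on a thick, moist pad and image within ten minutes. Turn the light down too, and boost the display contrast, since the movers are small and dim.

If movement returns, carry on. Otherwise, have a labmate mount a slide their way before four. Either way, check that the spreadsheet used the same movie length, region and immobilization. Levamisole can roughly double the fraction moving, so healthy drug-free worms may fall short of numbers collected with it.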